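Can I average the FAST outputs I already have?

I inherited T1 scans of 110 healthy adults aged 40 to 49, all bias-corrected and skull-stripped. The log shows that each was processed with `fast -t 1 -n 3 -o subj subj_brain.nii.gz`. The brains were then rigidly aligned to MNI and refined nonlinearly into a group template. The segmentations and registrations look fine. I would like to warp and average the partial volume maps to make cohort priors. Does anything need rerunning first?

Best answer: No, go ahead and average them. Rebuilding is needed when the first segmentations used MNI tissue priors, even just for initialization, because they then share a bias that survives averaging. Your command has no `-a`, so FAST ran without priors. The later alignment to MNI only repositioned the brains and played no part in labeling tissue.

Your participants already form one decade band. Apply each person's final transform, average each tissue separately, and register the averages back. Then resegment with `-A`, `-a` and `-P`, so your priors stay active through final classification.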